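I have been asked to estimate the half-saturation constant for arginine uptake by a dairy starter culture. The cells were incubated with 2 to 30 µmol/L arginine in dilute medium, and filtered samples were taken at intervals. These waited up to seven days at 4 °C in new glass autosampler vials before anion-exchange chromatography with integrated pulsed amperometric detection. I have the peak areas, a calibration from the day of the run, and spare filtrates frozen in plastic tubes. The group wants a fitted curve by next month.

What catches my eye is that a few µmol/L of arginine sat for days in unwashed glass. My instinct is to worry about adsorption, but the likely net error is upward. Arginine barely sticks to this column, and something from the glass elutes with it. That could add about half a µmol/L immediately and 2 to 3 within a week, and fresh standards cannot cancel the growth.

An equal offset would drop out of the uptake rates but still shift my concentration axis, inflating the constant. Unequal waits would distort the rates too. Those sizes are thinly supported, so I need my own before fitting.

1. I will inject pure water from these vials and from polypropylene, both fresh and after seven days at 4 °C. A slight, stable dip in polypropylene would be unsurprising.
2. I will convert each peak to apparent arginine, b. The percentage bias is about 100 × b/C at true concentration C, so a 5% limit requires C above 20b. For my lowest level, b must be under 0.1 µmol/L.
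3. If the glass fails, I will rerun the frozen filtrates, standards and blanks in polypropylene. Were glass unavoidable, I would soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. I would still test stored blanks, since washing is not known to protect during storage.
4. I will work within a verified range, such as 1.5 to 30 µmol/L with a quadratic fit, and repeat standards regularly because the electrode loses response within days.
5. I will run uninoculated medium alone and spiked at three levels, aiming for 90 to 110% recovery.
6. I will check any medium peak by an independent separation. I cannot subtract it as a constant, because cells may consume the interferent.

Then I can fit the curve.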